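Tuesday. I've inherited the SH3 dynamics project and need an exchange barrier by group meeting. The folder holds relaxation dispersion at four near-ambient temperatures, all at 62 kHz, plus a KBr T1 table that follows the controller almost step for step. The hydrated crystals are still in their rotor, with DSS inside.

Does following the controller prove anything? No, because frictional heating needn't stay constant. T1 could stretch my span by half, costing a third of the barrier, and miss the bromine shift temperature by 10 K. Experience elsewhere varies, so I'll test our setup.

I'll collect both KBr observables under matching conditions, converting drift-corrected shifts at −0.025 ppm/K from a known slow-spinning temperature. Water against DSS, if distinguishable from additive hydroxyls, gives me independent kelvin values: T ≈ 96.9(7.83 − δ). I'll adopt those if another span falls within 2 K. Failing that, I'll calculate a barrier per scale.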